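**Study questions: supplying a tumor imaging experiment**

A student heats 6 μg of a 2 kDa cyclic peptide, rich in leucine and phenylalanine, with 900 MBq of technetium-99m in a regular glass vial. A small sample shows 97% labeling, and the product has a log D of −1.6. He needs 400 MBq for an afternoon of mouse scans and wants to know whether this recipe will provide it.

**1. How much should he count on withdrawing?**

He should budget under 180 MBq until he measures it. Glass can retain over 80% of such peptides despite negative log D, and chromatography misses this.

**2. What should he change?**

He should try silanized glass with about 15 μg of peptide. The gain is uncertain, so he must divide decay-corrected withdrawn activity by starting activity to check recovery.

**3. Will the added peptide weaken tumor uptake?**

It need not, because uptake can peak at intermediate molar activity. He should check his resulting 120 GBq/μmol by biodistribution.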